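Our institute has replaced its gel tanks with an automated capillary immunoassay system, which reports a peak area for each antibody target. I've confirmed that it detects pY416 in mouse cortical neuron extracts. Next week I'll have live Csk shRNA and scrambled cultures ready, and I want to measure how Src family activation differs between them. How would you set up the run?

Biotinylate the surface of the intact neurons before making any extract. Capillaries, like gels, sum all the kinase you load, so unresponsive internal pools can conceal activation at the plasma membrane.

Use cold sulfo-NHS-biotin, quench, and lyse in SDS-free Triton buffer with phosphatase inhibitors, preserving the contacts between kinases and tagged proteins. Retain some input and purify the remainder on streptavidin. Run eluate and input in instrument-compatible buffer, checking linearity by dilution. Divide the eluate's pY416 area by the input's, compare knockdown with paired scrambled cultures, and report both areas too.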